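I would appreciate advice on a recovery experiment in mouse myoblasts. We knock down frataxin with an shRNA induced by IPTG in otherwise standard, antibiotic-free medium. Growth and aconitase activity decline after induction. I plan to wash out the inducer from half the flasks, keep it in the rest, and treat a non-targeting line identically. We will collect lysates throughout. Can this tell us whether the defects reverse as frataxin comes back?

Yes, your washout design suits the question. Such experiments become ambiguous when the inducer is doxycycline, which inhibits mitochondrial translation and may selectively harm deficient cells. Removing it then changes both protein supply and drug stress, so one restores the protein with an shRNA-resistant transgene at near-normal levels under continued drug. Even that concern has mixed support across labs and needs checking in the model concerned. Your inducer is IPTG, which is not a mitochondrial translation inhibitor, so you can proceed as planned.

Randomize induced flasks to washout or continued IPTG, with matching medium changes and seeding densities. Include uninduced cells to define normal values. Measure growth, aconitase activity and frataxin before the switch and at several later times, repeating the experiment on independent occasions.

Estimate recovery as the washout-minus-continued difference in the knockdown line, less the same difference in the non-targeting line. Test this as the line × washout interaction. Check on your blots that frataxin actually returns. If function follows it, read the result as reversal on restoring frataxin.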